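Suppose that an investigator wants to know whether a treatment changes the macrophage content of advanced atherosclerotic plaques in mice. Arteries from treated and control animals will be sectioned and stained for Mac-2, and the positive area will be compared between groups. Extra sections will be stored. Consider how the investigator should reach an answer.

Question 1. Would equal Mac-2 areas show that macrophage content was unchanged?

No. Mac-2 misses many CD68-positive cells, especially in advanced lesions, and interventions such as pravastatin change the share missed. A treated plaque could hold fewer CD68-positive cells, with more of them labelled by Mac-2 in proportion, and look just like a control.

Question 2. What should be done with the stored sections?

Label them for CD68, Mac-2 and nuclei together, with matched IgG controls. Count entire plaque cross sections, using three to five per mouse. Compare the groups on CD68 content, and then on the percentage of CD68-positive cells that also show Mac-2. This also tests for the mismatch where it is not established, as in females or the aortic root.

Question 3. Can the CD68 result be called total macrophages?

No, because smooth muscle cells can acquire CD68. Check for overlap with smooth muscle actin, remembering that actin can be lost and that origin requires lineage tracing. Report the result as CD68 content, with the Mac-2-positive percentage alongside.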